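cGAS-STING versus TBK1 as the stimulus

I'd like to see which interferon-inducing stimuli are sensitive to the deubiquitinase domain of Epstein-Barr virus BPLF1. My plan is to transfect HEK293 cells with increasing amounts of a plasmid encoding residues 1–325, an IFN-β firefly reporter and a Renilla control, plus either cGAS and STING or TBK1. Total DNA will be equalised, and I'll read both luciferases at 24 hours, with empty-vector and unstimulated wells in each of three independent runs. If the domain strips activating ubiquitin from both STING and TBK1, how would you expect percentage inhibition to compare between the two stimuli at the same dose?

The two stimuli enter the same pathway at different levels. cGAS and STING signal through endogenous TBK1, so that route contains both proposed targets. Transfected TBK1 bypasses STING and exposes only one. If each step independently retained half its activity, as a rough illustration, inhibition would be 75% with cGAS-STING and 50% with TBK1.

Unequal drive could disturb that comparison. Reversing the order would require cGAS-STING to saturate the reporter so strongly that losses at two steps were concealed while TBK1 remained sensitive. That is possible, but abundant TBK1 also presents more substrate and can activate itself by trans-autophosphorylation, reducing its reliance on ubiquitin. This tends to reinforce the expected order.

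An overexpressed fragment might also reach substrates that full-length BPLF1 would not. However, residues 1–325 contain the catalytic domain, which is the stated subject of the experiment, and the same fragment is used with both stimuli. Truncation therefore limits extrapolation to infection without undermining this comparison.

Both responses should fall with dose, with cGAS-STING probably inhibited at least as much as TBK1, and somewhat more at low or intermediate doses. The curves may converge at the top dose if the shared TBK1 step is strongly suppressed. Percentage inhibition should be calculated from Renilla-normalised values against each stimulus's own empty-vector control, after subtracting the unstimulated baseline. The plan will show which stimuli are sensitive, although the size of the gap will not measure STING's separate contribution.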